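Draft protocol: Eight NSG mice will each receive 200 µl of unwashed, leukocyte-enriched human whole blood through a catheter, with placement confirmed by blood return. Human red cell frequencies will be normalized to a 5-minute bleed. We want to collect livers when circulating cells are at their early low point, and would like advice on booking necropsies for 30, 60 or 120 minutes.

Comments: Missed injections would be the usual concern, but confirming catheter placement covers that. Notice instead that all the candidate times assume the event follows the first measurement. A rapid response can be finished before anyone starts recording. In zebrafish, a DNA replication label added after a day of hair cell damage can miss regenerative division, probably because the precursors have already copied their DNA.

Your baseline is similarly late. Human cells are partly gone by 5 minutes, probably sequestered, and with this product that bleed lies in the trough. Expect normalized red cells to rise above 100% over 2–4 hours. All three bookings would probably catch the rebound, and could understate early trapping. Schedule as follows:

1. Add about 20 µl of washed fluorescent mouse red cells per dose, and record the human-to-tracer ratio.
2. Bleed pilot mice at, for example, 1, 2, 3, 5, 10 and 30 minutes.
3. Divide each ratio by the injected ratio.
4. Book necropsies for the observed minimum, and be ready to collect within minutes of injection.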